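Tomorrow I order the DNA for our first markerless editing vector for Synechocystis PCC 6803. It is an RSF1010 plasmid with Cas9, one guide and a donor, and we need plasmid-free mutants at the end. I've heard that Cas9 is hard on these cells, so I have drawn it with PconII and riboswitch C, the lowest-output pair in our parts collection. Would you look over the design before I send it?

Change both parts. PconII risks too little induced Cas9 to edit about twenty chromosome copies, and C is leaky despite its low output. You need a strong promoter held by a tight switch. Order Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that sequence. Add PnrsB driving LVA-tagged MazF for curing on nickel, since RSF1010 otherwise lingers. Few loci have been tested, so compare against a control without Cas9 expression. Look for plentiful uninduced transformants, heavy killing on 0.25 mM theophylline, and fully edited survivors.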